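## Stunting misleads in Verticillium screens

When screening Arabidopsis for *Verticillium longisporum* resistance, you might expect heavily colonised plants to be the most stunted, or expect no correlation if the traits map to different quantitative trait loci (QTL). In Bur × Ler families root-dipped in winter or spring greenhouses, the more colonised families are less stunted. The correlation between shoot-tip colonisation and relative height (inoculated divided by mock) is weak, about +0.3 to +0.5, and concerns height rather than overall health. Yet the QTL for colonisation and for inoculated height lie in different places.

Slow-developing families are both less colonised and more stunted. This shared tie to development time is the likely reason for the correlation, although the tie with colonisation may simply reflect linked genes.

Whether the pattern extends to other crosses or isolates isn't established. The usual expectation holds in greenhouse Brassica, where symptoms increase with shoot colonisation, and for the parents in summer, when the less colonised Bur is also less stunted. In winter, Bur is more stunted than Ler. Field oilseed rape shows premature ripening rather than stunting.

## Score height, colonisation and maturity together

Measure and map stunting and colonisation separately, alongside development time. For each genotype, record days to maturity in mock-inoculated plants, relative height, and the percentage of shoot tips giving fungal outgrowth on agar when the first siliques mature. About 30 inoculated and 15 mock plants per family is workable.

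Before predicting independence from separate QTL, work out the indirect path. Multiply the correlation between relative height and development time by that between colonisation and development time. Two negative correlations predict a positive one. Then check what remains with a bootstrapped partial correlation between relative height and colonisation, adjusting for development time.

If relative height gives no loci, map the absolute height of inoculated plants, exclude *erecta* dwarfs, and confirm that the loci are absent in mock controls. In Bur × Ler, this finds infection-specific QTL where relative height and fresh weight give no reproducible ones, though their strength varies greatly between trials. Keep the dwarfs when mapping colonisation, whose strongest QTL lies near *erecta*.

## Decide whether stunting can stand in for colonisation

Before selecting on height, run these measurements on your own material in each screening season. If the correlation disappears after adjusting for maturity, compare genotypes within maturity groups, but keep the unadjusted map too, because adjustment can hide resistance loci linked to development genes. If it persists, look for linkage or another shared cause. Either way, unless stunting rises strongly with colonisation in your material, do not use it as a proxy, and assay colonisation directly.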